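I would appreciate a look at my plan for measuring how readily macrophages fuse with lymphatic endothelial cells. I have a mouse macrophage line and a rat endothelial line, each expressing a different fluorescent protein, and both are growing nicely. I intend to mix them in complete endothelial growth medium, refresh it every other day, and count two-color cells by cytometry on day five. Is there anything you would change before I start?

What stands out is that your cells would never leave serum. Rich medium keeps them healthy but can almost eliminate fusion. With RAW264.7 cells, expect a couple of percent double positives at most in 10% fetal bovine serum (FBS), against roughly a third without it. Complete endothelial medium is untested, though it probably suppresses fusion too, so keep it only as a pilot arm.

Plate 20,000 macrophages and 50,000 endothelial cells per well of a 12-well plate in DMEM with 5% FBS. Let them attach overnight, then wash three times with calcium- and magnesium-free DPBS. Switch to low-glucose DMEM containing 1% low-endotoxin, fatty-acid-free bovine serum albumin, with no serum or growth factors, for five days. Drop the scheduled feeds. If the medium acidifies, replace part with the same recipe in all serum-free wells.

Report double positives as a percentage of live singlets bearing the endothelial label, with a 10% FBS co-culture as your negative control. Starved endothelial cells can die and be eaten, so follow monoculture viability and confirm shared cytoplasm and multiple intact nuclei by microscopy.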